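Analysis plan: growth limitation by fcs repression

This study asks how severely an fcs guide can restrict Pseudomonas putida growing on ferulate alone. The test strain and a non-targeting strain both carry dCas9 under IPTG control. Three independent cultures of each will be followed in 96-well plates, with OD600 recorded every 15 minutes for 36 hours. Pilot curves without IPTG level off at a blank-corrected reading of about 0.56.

Add IPTG to the primary wells only after exponential growth on ferulate has begun. When the target is required for using the sole substrate, dosing at inoculation can leave the minimum growth rate almost twice as high, understating what the guide can do.

The trigger will be the first sustained linear rise in ln(blank-corrected OD). Readings must then be below 0.07, leaving more than three doublings for existing Fcs to be depleted. Each 180 µL culture will receive 20 µL of tenfold IPTG, or water for uninduced controls. Wells that overshoot will be repeated.

The primary outcome will be the smallest post-induction slope of ln(blank-corrected OD) across short moving windows. It will be expressed relative to both the pre-induction rate and the induced non-targeting rate at matched density, which guards against scoring ferulate exhaustion. Endpoint OD and whole-curve fits can conceal a delayed response and will not be used.

This timing benefit is not established across targets, so a secondary arm will be dosed at inoculation. Glucose rescue will test whether the defect is catabolic.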